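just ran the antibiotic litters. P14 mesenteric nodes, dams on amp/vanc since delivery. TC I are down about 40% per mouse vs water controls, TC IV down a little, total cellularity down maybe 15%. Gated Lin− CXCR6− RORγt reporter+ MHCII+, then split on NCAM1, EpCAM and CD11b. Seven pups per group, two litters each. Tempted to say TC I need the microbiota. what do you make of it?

I'd call it a promising hint, but too early to say TC I need the microbiota. With cellularity down 15%, a 40% fall in number is about a 30% fall in frequency, and TC IV may simply be tracking node size. Since the dams got the treatment, your effective n is also two per group.

I'd consider these explanations, in order:

1. Litter variation could produce the whole difference. Plot pups by litter and see whether both treated litters sit below both controls. Then build to five or six litters per arm, equalized to about six pups, and analyze litter means.

2. TC I may be slipping out of the gate. They express so little RORγt that a reporter gate can miss up to half at this age, so further dimming could look like cell loss. Recount them as Lin− CXCR6− MHCII-high NCAM1+ regardless of reporter. A steady total with fewer reporter+ cells points to altered expression. NCAM1 is also sensitive to digestion, so compare its intensity between groups and see whether the NCAM1-negative gates gained what TC I lost. Process both arms together with counting beads, and confirm with AIRE staining on a fixed aliquot.

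3. The microbiota may really support TC I numbers. The best test is to stop antibiotics around P7, give half the dams and their litters control feces after a two-day washout, and look for rescue. Check depletion by 16S qPCR on pup colon contents, since resistant organisms can bloom on amp/vanc.

4. The pups may be developmentally behind because treated dams drink or nurse less. Thetis numbers change quickly at this age, so record pup weights and water intake, and add P10 and P21 to distinguish a delay from a lasting deficit.

Start with the litter plot, recount and NCAM1 check today, and pull LTi/ILC3 counts from the same files to judge selectivity. Next harvest, take skin-draining nodes too, since a drop confined to the mesenteric nodes would favor a local gut signal. If it holds up, germ-free pups are the direct test of a requirement.

For now, I'd say "RORγt reporter+ TC I were reduced in pups of antibiotic-treated dams."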